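A deletion reports both what was lost and how the remaining parts respond, so its effect can misrepresent the missing piece. Talin, a protein that folds back on itself, illustrates this. Deleting a proven binding domain can increase the amount of partner captured, possibly because other sites become exposed. Testing smaller fragments helps separate the contributions.

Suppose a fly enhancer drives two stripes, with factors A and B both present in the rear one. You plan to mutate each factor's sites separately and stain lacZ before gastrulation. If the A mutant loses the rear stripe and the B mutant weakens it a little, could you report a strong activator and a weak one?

Each comparison assumes that untouched parts behave as before, yet removing one part can unleash another.

| Talin | Enhancer |
|---|---|
| Deleted domain | Mutated A sites |
| Other sites, possibly exposed | B sites, possibly freed to repress |
| Real binding site wrongly rejected | Real repressor wrongly called an activator |

The direction differs, since talin gains binding while the enhancer would lose output. The test also differs, as you must disable the second element in the same construct.

You cannot yet report either role, because A may simply restrain B. Build the double mutant and score the rear stripe separately in all four lines, normalised to a co-stained reference in one batch. If the stripe returns, draw B repressing the enhancer and A blocking that repression.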